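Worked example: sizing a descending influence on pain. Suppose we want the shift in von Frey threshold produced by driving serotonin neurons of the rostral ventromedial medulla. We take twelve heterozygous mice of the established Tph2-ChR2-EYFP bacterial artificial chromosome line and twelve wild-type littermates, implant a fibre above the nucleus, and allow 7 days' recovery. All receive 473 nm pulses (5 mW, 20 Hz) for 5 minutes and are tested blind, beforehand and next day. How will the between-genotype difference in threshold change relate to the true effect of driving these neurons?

The obvious reading is that the difference estimates the effect of driving these neurons, since surgery, light and testing are shared and only carriers have the channel. What could undo it is an effect of the transgene itself, through its insertion site or extra genes on the artificial chromosome. However, each mouse is compared with its own baseline, so a standing difference in sensitivity largely cancels. The transgene would have to alter the overnight change independently of channel activation, and nothing here suggests that it does. The obvious reading therefore holds. Within sampling error, the mean change in carriers minus that in littermates gives the next-day effect of this stimulation.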